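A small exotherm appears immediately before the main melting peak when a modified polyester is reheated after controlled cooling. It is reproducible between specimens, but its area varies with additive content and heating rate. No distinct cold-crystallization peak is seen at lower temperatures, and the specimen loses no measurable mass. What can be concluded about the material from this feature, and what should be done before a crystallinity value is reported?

The exotherm most likely shows that imperfect crystals reorganize into more stable ones during the scan. This could be melting and recrystallization or a change of crystal form, such as α′ to α if the polyester is PLA. The rate dependence supports a kinetic process, and the additive evidently affects either the starting crystals or their ability to rearrange. DSC alone cannot identify the form or say when those crystals grew, since the absence of a cold-crystallization peak does not exclude gradual crystallization on heating. PEG-plasticized PLA, for example, can form α on cooling and owe its exotherm to a little α′ grown during reheating.

The melting peak therefore does not represent only the crystals originally present. Subtract an empty-pan run and integrate from above the glass transition to the melt on one baseline, counting exotherms as negative. Divide by the polyester mass fraction and a stated reference enthalpy, bearing in mind that this depends on crystal form and temperature, so cooling and reheating need separate assignments.

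Before reporting, reheat identically cooled specimens at about 5, 10 and 40 °C/min. The net enthalpy should stay roughly constant even as the exotherm changes, and a drift points to baseline error or missed crystallization. Compare it with the cooling exotherm too, which is normally somewhat smaller because it occurs at a lower temperature.

Finally, run diffraction on an as-cooled specimen to establish the starting form, and on specimens quenched from just below and just above the exotherm. Shifted or new reflections indicate a change of form, while sharpening alone suggests perfection. Without that check, report an apparent DSC crystallinity with its thermal history and assumed form.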